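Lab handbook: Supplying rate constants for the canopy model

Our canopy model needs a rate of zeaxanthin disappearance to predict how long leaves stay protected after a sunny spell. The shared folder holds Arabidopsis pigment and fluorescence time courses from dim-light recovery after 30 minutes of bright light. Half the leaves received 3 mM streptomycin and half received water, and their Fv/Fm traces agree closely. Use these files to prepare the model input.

1. Keep the treatments separate. Streptomycin can slow the nuclear-encoded epoxidase, apparently indirectly, even when Fv/Fm matches.
2. Calculate 100 × (Z + 0.5A)/(V + A + Z) from zeaxanthin, antheraxanthin and violaxanthin, because its decline tracks epoxidation.
3. Fit the model's rate to water-treated leaves only. Pooling could make predicted protection last too long.
4. Compare the streptomycin curve, looking for a slower fall from a similar peak. Evidence is limited, so check whether your replicates can resolve about ten percentage points at four hours.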